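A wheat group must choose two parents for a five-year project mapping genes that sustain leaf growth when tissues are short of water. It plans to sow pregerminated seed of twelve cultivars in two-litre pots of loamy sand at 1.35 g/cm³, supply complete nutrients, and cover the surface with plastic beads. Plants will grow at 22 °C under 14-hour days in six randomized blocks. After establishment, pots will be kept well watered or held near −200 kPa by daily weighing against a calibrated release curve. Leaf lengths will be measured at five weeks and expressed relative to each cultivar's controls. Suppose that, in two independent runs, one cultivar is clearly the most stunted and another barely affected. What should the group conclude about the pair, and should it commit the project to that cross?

Dividing by each cultivar's own control removes differences in inherent leaf length, but I doubt that it isolates the response to tissue water shortage. Drying also makes soil stronger, because suction pulls the grains together. Even at this moderate bulk density, loamy sand near −200 kPa could resist roots considerably more than its watered counterpart. Wheat roots meeting hard soil can signal leaves to slow their growth while those leaves remain well hydrated. The controls never face that resistance, so the ratio retains it, and the stunted cultivar might simply be the more sensitive to mechanical impedance.

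Nor does equal pot weight guarantee equal tissue stress. This soil holds little available water at that suction, so a vigorous cultivar could dry it far beyond the target between waterings. A small or frugal one might appear barely affected because its leaves never became very short of water. Both effects would recur in an independent run, so repeatability cannot distinguish them from the intended trait.

Other explanations concern me less. Complete nutrients reduce the chance of deficiency, the beads limit surface evaporation, and this coarse soil should keep drained controls adequately aerated. The contrast is probably real and may well be heritable, but five years of mapping could deliver genes for root sensing or water use instead.

I would conclude only that the pair differs in leaf growth in drying soil, and I would hold off committing until one further experiment adds two checks. First, I would grow both in moist, aerated soil packed to match the penetrometer resistance of the dry pots, to see whether hardness alone reproduces the contrast. Second, I would measure leaf water potential alongside elongation during drying in a loose medium that stays mechanically weak. The cross is justified if the difference persists at comparable tissue water status and is not largely explained by hardness. I am confident that the ambiguity is serious, though unsure which cause will dominate.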